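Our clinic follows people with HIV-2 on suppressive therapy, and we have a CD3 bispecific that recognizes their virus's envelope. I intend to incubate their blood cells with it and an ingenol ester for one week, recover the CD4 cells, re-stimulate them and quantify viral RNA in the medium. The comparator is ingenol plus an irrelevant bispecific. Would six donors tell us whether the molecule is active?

Six could leave you with few informative donors. Ingenol esters activate PKC, and such pretreatment can by itself blunt the later RNA response. Where that happens, your two arms may look alike even if the molecule works. This might affect around half of donors, although that figure rests on very little HIV-1 evidence. Recruit extra people and check each one.

Divide every sample into replicated vehicle, ingenol-only, ingenol-plus-control and ingenol-plus-active cultures. Match the bispecific doses and maintain antiretrovirals effective against HIV-2. On day seven, re-stimulate equal viable CD4 counts from all four for three days.

Look first at ingenol-only RNA divided by vehicle RNA. Decide in advance what drop exceeds replicate noise, and flag the donors who meet it. Confirm that the control arm resembles ingenol alone and sits comfortably above your quantification limit.

Only then compute 100 × (1 − active/control) from medians and run a rank test. Present the whole cohort and both subgroups. A flat result in a flagged donor cannot tell you whether your molecule is able to kill.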